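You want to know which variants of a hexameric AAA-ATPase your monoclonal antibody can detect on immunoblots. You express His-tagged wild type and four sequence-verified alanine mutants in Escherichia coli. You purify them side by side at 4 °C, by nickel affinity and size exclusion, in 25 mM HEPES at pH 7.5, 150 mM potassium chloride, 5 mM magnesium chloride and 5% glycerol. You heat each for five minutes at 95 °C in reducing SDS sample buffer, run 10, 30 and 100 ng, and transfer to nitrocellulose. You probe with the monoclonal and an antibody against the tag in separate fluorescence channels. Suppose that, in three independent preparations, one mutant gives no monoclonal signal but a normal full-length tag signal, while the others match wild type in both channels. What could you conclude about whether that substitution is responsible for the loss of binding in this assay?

An empty monoclonal lane could simply mean that the protein never reached the membrane, but the tag signal answers that in the very same lane. The mutant is present, full length and transferred in normal amounts. Separate fluorescence channels let me read the two signals independently, and the wild type and other three mutants show that the monoclonal works alongside the tag antibody. Three independent preparations at three loadings make a bubble or a purification accident very unlikely.

Could the substitution act through the state of the ATPase? These proteins often depend on nucleotide for stable assembly, and the buffer contains none, so a mutant might well leave the column with a different shape or oligomeric state from wild type. That would complicate a native binding assay. Here, though, every sample is heated to 95 °C in SDS and reducing agent, which should erase those differences, and the normal tag band shows that this mutant has not remained aggregated in the well. Some local structure can return on nitrocellulose, but if the substitution changes that, it is still the cause of the lost signal.

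I also see little room for a second change travelling with the mutation. The sequences are verified, and the host, tag and purification are the same throughout. A small clip or chemical modification confined to this mutant in all three preparations is improbable, and would itself most likely be a consequence of the substitution.

The simplest explanation is that the original side chain forms an important part of a linear epitope. I think that is likely, although the blot does not prove direct contact with the antibody. Nor does an absent signal at 100 ng mean zero affinity, or predict what happens with the folded hexamer. None of those points needs settling to know which variants an immunoblot detects.

I would conclude with high confidence, and without further controls, that this substitution is responsible for the loss of detectable binding under these conditions, while the other three are tolerated across the range tested.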